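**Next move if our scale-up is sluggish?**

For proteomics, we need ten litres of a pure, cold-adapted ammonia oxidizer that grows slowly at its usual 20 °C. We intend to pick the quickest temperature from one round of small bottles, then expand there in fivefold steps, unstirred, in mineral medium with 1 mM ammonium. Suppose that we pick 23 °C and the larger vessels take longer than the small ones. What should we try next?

**Best answer**

Each step in your expansion increases two things: the size of the vessel, and the number of generations spent under a condition that was only briefly tested. When a condition wears a lineage down gradually, it looks good in the screen and fails later, so the blame falls on whatever changed most recently.

For you that would be the vessel. But a fivefold step is just 2.3 doublings, so your screen would barely have sampled life at 23 °C. You could spend months adjusting aeration while the temperature continued to weaken the culture.

The temperature that gives a cold-adapted ammonia oxidizer its fastest start can be one at which it declines, transfer after transfer. The reason is probably a build-up of heat damage. Evidence is thin, so test this on your strain with vessel size held constant.

Go back to the 20 °C stock and start small triplicates at 17, 20 and 23 °C. Take them through at least three passages, moving 20% at 600–700 µM nitrite each time. Compare slopes of ln(nitrite), and final nitrite, with those at 20 °C. A tolerable second passage isn't enough, since the third can be slower still. If 23 °C holds steady, investigate the large vessels. If it keeps losing ground, restart the expansion from stock at the fastest temperature that stays stable.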